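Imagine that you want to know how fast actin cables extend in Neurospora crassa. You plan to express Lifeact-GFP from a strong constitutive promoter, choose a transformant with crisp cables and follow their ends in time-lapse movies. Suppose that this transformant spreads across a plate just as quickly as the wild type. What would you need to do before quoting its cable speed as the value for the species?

You would need to measure it again with less probe. Anything that binds actin can disturb actin at a high dose, and choosing the crispest cables tends to select for a high dose.

We know how much this can matter in Aspergillus nidulans carrying ectopic, alcA-driven Lifeact. There, ordinary derepression on glycerol can make enough probe to slow cables about sixfold and leave them abnormally long. Excess Lifeact stabilizes them. It might do so by competing with native binding proteins, but that is unsettled. Notice that colony size can stay normal, so your plate test cannot clear the strain. Notice also that glycerol suits single-copy GFP-tropomyosin at its native locus. A setting that works for one probe does not validate another.

The Aspergillus remedy is 2% threonine plus 0.01% glucose, an inducer with a trace of repressor. It lowers expression and largely restores dynamics, at the cost of more than nine-tenths of the tip fluorescence.

In your Neurospora strain, slowing is a risk to test, and you have a different promoter, so don't assume that medium will help. First, obtain strains with clearly different expression, for example by using weaker promoters, and go down to the faintest cables you can track. Second, grow and film them under matched conditions, checking tip shape as you go. A frame every 100 to 200 milliseconds for 30 to 60 seconds is a reasonable first try. Third, measure speed and length only in cables that are in focus. Fourth, if you have an independent marker such as tagged tropomyosin, film it in a separate strain. Within one cell, two markers could agree simply because both sit on stabilized cables.

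If the dimmer cables are faster and shorter, discard the bright strain's number. Work at the lowest trackable expression, and quote that rate once a second dose confirms it.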